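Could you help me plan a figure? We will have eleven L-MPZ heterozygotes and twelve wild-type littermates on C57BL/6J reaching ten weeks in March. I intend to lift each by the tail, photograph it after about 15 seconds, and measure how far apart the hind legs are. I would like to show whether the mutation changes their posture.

A photograph captures one moment of a changing posture. These heterozygotes tend to spread first and close minutes later, so yours would probably come too early. I suggest six-minute videos instead, with ethical clearance and a distress stop, though their edge over brief testing lacks direct proof. Plot hindlimb angles by genotype at 1–2 and 4–5 minutes. Add nerve conduction and rotarod, where deficits would support the likely cause, mild motor impairment, without ruling out more passive hanging. Build the figure around the 4–5-minute comparison.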